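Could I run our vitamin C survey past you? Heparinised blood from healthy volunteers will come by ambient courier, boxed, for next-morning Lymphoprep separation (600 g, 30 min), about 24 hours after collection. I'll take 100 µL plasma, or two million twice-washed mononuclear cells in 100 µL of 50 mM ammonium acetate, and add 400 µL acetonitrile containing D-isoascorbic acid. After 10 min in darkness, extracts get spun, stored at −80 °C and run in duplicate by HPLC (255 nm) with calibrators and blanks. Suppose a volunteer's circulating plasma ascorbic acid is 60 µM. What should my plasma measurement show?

The step that matters most is the day before extraction. Ascorbate oxidises at blood pH and room temperature to dehydroascorbic acid, which is essentially invisible at 255 nm and soon hydrolyses irreversibly. Your isoascorbic acid can track losses only after it is added, and neither calibrators nor storage at −80 °C can correct for what disappeared in transit.

You do have some protection. The box excludes light, heparin is a suitable anticoagulant, and red cells recycle some oxidised vitamin, although they return it to plasma slowly. Even so, a net loss of only 1% an hour takes 60 µM to about 47 µM. That is a plausible rate in unchilled blood, and warmth or slight haemolysis would increase it unevenly between tubes.

Also check where the plasma comes from. If you dilute blood 1:1 before Lymphoprep and sample the top layer, the plasma is diluted nearly threefold. Spinning a separate undiluted portion avoids that.

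I would expect undiluted plasma to read below 60 µM, roughly 40–50 µM, and lower after a warm journey. Duplicates could agree closely while both are low, and the loss will vary too much for a fixed correction. Have a separate tube chilled and spun at the collection site within an hour or two, then extract the plasma with internal standard there, or use a validated acid stabiliser, and ship it on dry ice. Splitting a few donations between immediate processing and the real courier journey will show the size of the loss for both plasma and cells.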